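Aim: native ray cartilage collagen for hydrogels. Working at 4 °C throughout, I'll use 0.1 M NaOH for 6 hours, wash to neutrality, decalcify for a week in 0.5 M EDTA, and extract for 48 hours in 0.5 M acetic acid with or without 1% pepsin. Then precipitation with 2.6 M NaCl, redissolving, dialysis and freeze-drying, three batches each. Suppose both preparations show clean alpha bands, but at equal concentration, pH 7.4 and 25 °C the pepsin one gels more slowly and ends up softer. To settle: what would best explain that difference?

Let's start with what pepsin can reach. Each collagen chain has about 1,000 residues protected in a triple helix, with exposed telopeptides of roughly 10 to 30 residues at either end. Over 48 hours, 1% pepsin should trim most of these. We lose only a few percent of the mass, so the alpha bands barely move, but those ends help molecules align and nucleate fibrils, and they carry key cross-linking sites.

Could we instead have unfolded the helix? SDS gels denature everything, so the bands alone don't prove native structure. However, ray collagen probably melts at very roughly 25 to 30 °C in acid, and we work some 20 degrees lower, where unfolding is extremely slow. Six hours of cold 0.1 M alkali and a week of EDTA are mild for collagen packed in tissue, and both preparations share them. Pepsin also digests unfolded chains quickly, so extensive unfolding would give fragments and poor recovery. The margin is narrower during gelation at 25 °C, but neutral pH and fibril formation both stabilise the helix, and trimming the ends usually changes its melting temperature little.

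We should also ask whether equal weight means equal collagen. If stiffness scales roughly with concentration squared, halving it takes about 30% less collagen. That much residual pepsin should show on the gel, and pepsin is inactive at pH 7.4. Cartilage glycosaminoglycans could escape a protein stain and affect assembly, but alkali washing and salt precipitation should leave them a secondary influence.

Our best explanation is therefore telopeptide removal from otherwise native collagen. Nucleation slows, and the network has fewer effective connections, giving a later, softer gel. We would expect a longer turbidity lag and weaker beta and gamma bands in the pepsin preparation, with similar circular dichroism melting curves when the two are matched by hydroxyproline content.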